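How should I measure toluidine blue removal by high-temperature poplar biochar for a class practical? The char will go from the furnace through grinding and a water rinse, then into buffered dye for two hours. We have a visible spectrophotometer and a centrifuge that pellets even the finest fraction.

**Best answer:** Most people would worry about particles scattering light, but your centrifuge takes care of those.

Dissolved substances survive spinning, however, and can mask a signal, much as caterpillar secretions dim the glow used to measure peroxide from leaves. With biochar, the known trouble follows harsh nitric or nitric/sulfuric oxidation. That frees fragments which seem to bind dye, shifting its band about 35 nm in a way that no blank corrects.

Your char never meets an oxidizing acid, so the step that creates those fragments is missing, and untreated poplar char of this kind suits the ordinary assay. Centrifuge, read at the dye's maximum, subtract the usual char-only blank and convert with buffer standards. Percent removal is 100 × (C0 − Cf)/C0, where C0 is the dye-only control concentration and Cf is the residual concentration.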